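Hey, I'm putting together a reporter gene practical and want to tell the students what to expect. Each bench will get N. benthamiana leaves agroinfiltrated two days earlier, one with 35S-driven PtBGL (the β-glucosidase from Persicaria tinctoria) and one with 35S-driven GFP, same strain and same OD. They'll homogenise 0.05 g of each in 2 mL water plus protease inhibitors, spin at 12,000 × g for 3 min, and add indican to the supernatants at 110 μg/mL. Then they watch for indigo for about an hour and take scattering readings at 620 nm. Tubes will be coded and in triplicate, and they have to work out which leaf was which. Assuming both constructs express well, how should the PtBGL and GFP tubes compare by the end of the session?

These are crude extracts, so both will contain the leaf's own β-glucosidases, and any enzyme that takes the glucose off indican will release indoxyl, which oxidises in air to indigo. That raises the question of whether the GFP tubes could go blue as well.

To spoil the exercise, the host enzymes would have to convert a good share of the indican within the hour, and that is very unlikely. N. benthamiana isn't an indigo plant, its glucosidases normally handle other substrates, and you're diluting the tissue roughly fortyfold. PtBGL is an overexpressed enzyme working on its natural substrate. Both leaves also had the same strain at the same OD, so any background from the host or its response to infiltration is shared, and the GFP tubes show you how much there is.

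Tell the students to expect the PtBGL tubes to turn blue or blue-green, probably starting within minutes to tens of minutes and deepening over the session. Your indican is about 0.37 mM, and two molecules make one of indigo, so full conversion would give roughly 50 μg/mL of pigment. Even a fraction of that is easy to see. Indigo is insoluble and forms fine particles, so the 620 nm signal should climb, perhaps after a short lag while the indoxyl oxidises, and may level off as the substrate runs down. The GFP tubes should stay the pale yellow-green of the extract, perhaps browning a little, with readings close to their starting values.

Have them take a reading as soon as the indican goes in and mix each tube before later readings, which keeps it aerated and the pigment suspended. By the end, the codes should sort clearly into two sets of three, with the blue, high-reading tubes coming from the PtBGL leaf.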